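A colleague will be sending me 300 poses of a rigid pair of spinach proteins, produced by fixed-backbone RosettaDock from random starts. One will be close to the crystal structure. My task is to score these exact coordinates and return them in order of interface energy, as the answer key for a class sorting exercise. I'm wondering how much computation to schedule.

Sets like this come from many short docking searches, each beginning at a random orientation and ending in local refinement. They cover only part of the landscape, and can nearly omit wrong funnels that score better than the native.

That would matter if I were taking a native win as evidence that the energy function is right. I would then need competitors from ReplicaDock or ZDOCK, refined just like the native, before granting even a provisional pass.

Here, though, the job is to put 300 fixed poses in order. Each one's score depends on its own coordinates. An undiscovered basin, however deep, cannot change whether one supplied pose ranks above another, so extra searching would add nothing to the answer key.

I'll just book a short scoring job. I'll check that all the files contain the same chains and atoms, calculate interface energy with one set of weights and options, and leave the coordinates untouched. Then I'll sort from lowest to highest and send back the table with the settings.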